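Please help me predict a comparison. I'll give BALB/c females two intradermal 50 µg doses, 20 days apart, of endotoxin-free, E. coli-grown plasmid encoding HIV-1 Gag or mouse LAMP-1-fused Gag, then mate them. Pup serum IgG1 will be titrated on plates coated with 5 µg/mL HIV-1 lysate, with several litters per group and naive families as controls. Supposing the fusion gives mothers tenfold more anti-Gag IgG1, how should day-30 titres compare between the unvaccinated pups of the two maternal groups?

Pups of the LAMP-1/Gag mothers should have roughly tenfold higher anti-Gag IgG1 titres at day 30 than pups of the mothers given plain Gag, with both groups well below their own suckling peak.

The pups' antibody is maternal. Mice acquire some IgG before birth and much more from milk, which the neonatal Fc receptor carries across the gut for about the first two to three weeks. That receptor binds the Fc region regardless of antigen specificity. Transfer can saturate, which might seem likely to compress the difference, but saturation depends on total IgG. Anti-Gag antibody is only a small part of that total in either group, so a tenfold larger share in the mother becomes about a tenfold larger share in her pups.

Once gut uptake ends, titres fall through catabolism, with a half-life of roughly a week, and through dilution as the pups grow. By day 30, a rough estimate is a fall of several-fold to tenfold from the peak. Both groups lose antibody at the same fractional rate, so the ratio is preserved. The pups are not expected to add a meaningful response of their own, since plasmid given in the mother's skin before mating supplies them with little or no antigen.

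The lysate contains Gag proteins, including p24 and p17, and the naive families will define its background. Expect clearly positive titres in the fusion group and lower ones in the plain Gag group. If the latter have dropped below your cutoff, report the difference as a lower bound. Compare log titres using the litter as the experimental unit, since littermates share one antibody source, and expect each litter's mean to track its mother's titre during nursing.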